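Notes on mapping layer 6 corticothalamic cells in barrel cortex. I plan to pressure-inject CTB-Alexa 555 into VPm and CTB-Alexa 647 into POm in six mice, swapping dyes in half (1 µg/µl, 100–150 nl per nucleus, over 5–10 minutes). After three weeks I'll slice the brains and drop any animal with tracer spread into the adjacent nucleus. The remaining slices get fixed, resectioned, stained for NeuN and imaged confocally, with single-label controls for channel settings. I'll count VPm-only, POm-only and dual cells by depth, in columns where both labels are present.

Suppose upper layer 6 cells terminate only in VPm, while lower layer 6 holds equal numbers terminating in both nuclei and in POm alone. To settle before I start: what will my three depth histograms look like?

Each cell should carry the label of the nuclei in which it terminates. One possible exception is that cortical axons heading for POm run through or beside VPm, so uptake along the way could turn POm-only cells into apparent dual cells. Excluding animals with tracer spread would not catch this.

How large would that be? CTB enters efficiently at terminal arbors, while uptake by passing axons is generally much weaker and is favoured by damage. These are small, dilute injections delivered at roughly 10–30 nl per minute, so injury should be confined mostly to the pipette track. Losing the POm-only population would require most of its axons to load with tracer in passing, which is implausible here. A few might, slightly raising the dual count, but both classes occupy the same depth, so neither peak would move.

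Counting only in columns containing both labels limits false single labelling from mismatched injections, and the dye swap balances differences in detection. The counts should therefore follow the anatomy, with some scatter between mice.

**The VPm-only histogram will peak in upper layer 6 and fall to low counts below. The dual and POm-only histograms will both be near zero in upper layer 6 and peak together in lower layer 6, at roughly equal heights.**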